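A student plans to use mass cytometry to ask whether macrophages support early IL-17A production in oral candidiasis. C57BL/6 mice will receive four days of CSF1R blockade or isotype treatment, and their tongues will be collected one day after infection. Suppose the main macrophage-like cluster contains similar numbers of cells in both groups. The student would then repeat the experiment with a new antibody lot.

The telling detail is the acutely infected tongue, where this blockade depletes Langerin⁺ dendritic cells without clearly reducing Langerin⁻ macrophage-like cells.

**Does the steady cluster mean the antibody failed?** No, that result is expected on any instrument.

**What must be counted before naming a responsible cell?** Count Langerin⁺ cells, Langerin⁻Ly6C⁻CCR2⁻ presumed residents and Langerin⁻Ly6C⁺CCR2⁺ recruits separately. Multiply each fraction of live cells by the tongue's live-cell yield, and compare with infected isotype controls.

**Should the student replace the lot?** If Langerin⁺ numbers fell, keep it. If they did not, check the antibody and dosing.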